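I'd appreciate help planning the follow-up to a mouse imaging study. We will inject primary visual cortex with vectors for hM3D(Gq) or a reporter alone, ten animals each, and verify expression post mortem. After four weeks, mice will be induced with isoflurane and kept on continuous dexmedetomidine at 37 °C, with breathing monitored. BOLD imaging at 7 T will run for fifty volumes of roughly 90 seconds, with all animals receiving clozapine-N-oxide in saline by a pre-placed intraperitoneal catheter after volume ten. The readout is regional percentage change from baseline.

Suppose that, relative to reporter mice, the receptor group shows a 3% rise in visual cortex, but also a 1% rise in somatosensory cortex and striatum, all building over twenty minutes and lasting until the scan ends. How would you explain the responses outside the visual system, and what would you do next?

The likeliest explanation is that activity driven in visual cortex is spreading through connected circuits. Primary visual cortex projects directly to dorsomedial striatum and reaches somatosensory cortex through higher visual areas and thalamus. Smaller downstream responses with the same time course fit this, and a sustained rise over twenty minutes suits intraperitoneal clozapine-N-oxide.

Could the injection itself have stimulated the mice? Delivery through a pre-placed catheter under sedation is mild, and any response should fade within a few volumes. More decisively, reporter mice receive the same injection, so its effects, and those of the drug or its clozapine metabolite, are already subtracted from your comparison.

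Next, use the planned histology to confirm that expressing cell bodies are confined to visual cortex, and see whether the striatal response overlaps labelled terminals. Then confirm downstream firing with electrophysiology or c-Fos. To test the route, silence visual cortical terminals in striatum during activation. Losing the striatal response while visual cortex still responds would support direct drive through that projection.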